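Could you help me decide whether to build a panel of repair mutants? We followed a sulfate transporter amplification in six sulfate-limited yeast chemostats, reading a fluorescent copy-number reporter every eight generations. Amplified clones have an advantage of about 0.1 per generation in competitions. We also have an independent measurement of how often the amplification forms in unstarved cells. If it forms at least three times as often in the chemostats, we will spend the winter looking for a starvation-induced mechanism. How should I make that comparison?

Estimate the rate with an explicit chemostat model before comparing anything. At your selection strength, a Wright–Fisher fit inflates the rate roughly three- to fivefold, even with a matched effective population size. That alone could meet your threshold for induction. The curves would still fit and s would match your competitions, because the rate can absorb errors in timing.

Simulate ancestors, amplified cells and other beneficial mutants from inoculation, with sulfate-dependent growth and random divisions, washouts and mutations. Start the generation count where you started yours. Train a neural posterior estimator on 10,000–100,000 runs drawn from broad log-uniform priors, fit each vessel separately, and vary your assumptions about the competing mutants.

If you prefer Wright–Fisher, first fit it to simulated chemostats with known parameters near yours, then divide your estimate by the ratio of fitted to true rate. The size of the bias has had little testing across setups, so measure your own.

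Build the panel only if the excess survives. Even then, seek a direct rate measurement under limitation, since the chemostat estimate also depends on its model.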